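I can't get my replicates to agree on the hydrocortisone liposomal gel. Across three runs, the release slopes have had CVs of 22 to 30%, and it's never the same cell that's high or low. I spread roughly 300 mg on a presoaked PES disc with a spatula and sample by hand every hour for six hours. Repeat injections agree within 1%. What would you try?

I'd look first for bubbles under the membrane, then at the dosing. Your injections agree and the outliers move, which points to something that changes each time you assemble or sample a cell.

Bubbles reduce the diffusion area, and hand sampling gives them a fresh way in every hour. Degas the receptor medium, keep the replacement at bath temperature, and inspect each membrane from below with a torch after mounting and every refill. Tilt out any air through the arm, and withdraw slowly, taking little enough that air cannot enter the chamber.

With 300 mg, coverage matters more than exact mass, because the slope should barely depend on dose while there is excess gel. A spatula can leave thin patches and air pockets, or smear gel beyond the opening. Use a dosing ring, fill it from a positive displacement pipette or syringe, level it in one pass and occlude immediately. Mix the bulk gently first and weigh by difference, aiming within 5%. Soak each disc for 30 minutes and blot it identically, since leftover liquid dilutes the gel.

Sampling comes next. Stagger the starts, draw from the middle of the chamber with a long needle, refill to the mark and correct for drug removed. Confirm steady stirring, typically 600 rpm, and 32 °C at the membrane.

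Before running again, plot each existing cell against the square root of time. Kinks suggest sampling errors or new bubbles, while straight lines with different slopes suggest dosing or air trapped from the start. Then run six cells with these changes, aiming for a CV below 15%.

If the scatter persists, run a commercial 1% hydrocortisone cream. Tight results would implicate your gel, so assay its top, middle and bottom and look for crystals under polarised light. If the cream scatters too, check membrane wetting and confirm that the receptor stays below about a tenth of saturation.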